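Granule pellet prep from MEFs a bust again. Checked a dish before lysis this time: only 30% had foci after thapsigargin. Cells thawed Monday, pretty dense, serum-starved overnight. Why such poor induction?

Most likely it's the state of the cells, though the thapsigargin could also be weak.

- Dense, starved cells translate less, so ER stress is milder and there is less mRNA to release from polysomes. Skip starvation and use 60 to 70% confluence in complete medium.
- Freshly thawed cells respond unevenly, so give them two or three passages.
- Thapsigargin can deteriorate with repeated thawing. Use a fresh aliquot at 1 µM for 45 to 60 minutes, since granules fade later.

Before scaling up, compare old and fresh thapsigargin with 500 µM arsenite for 45 minutes on coverslips of recovered cells. If only arsenite works, use it unless you need ER stress. Only lyse once a sister dish shows about 80% positive.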